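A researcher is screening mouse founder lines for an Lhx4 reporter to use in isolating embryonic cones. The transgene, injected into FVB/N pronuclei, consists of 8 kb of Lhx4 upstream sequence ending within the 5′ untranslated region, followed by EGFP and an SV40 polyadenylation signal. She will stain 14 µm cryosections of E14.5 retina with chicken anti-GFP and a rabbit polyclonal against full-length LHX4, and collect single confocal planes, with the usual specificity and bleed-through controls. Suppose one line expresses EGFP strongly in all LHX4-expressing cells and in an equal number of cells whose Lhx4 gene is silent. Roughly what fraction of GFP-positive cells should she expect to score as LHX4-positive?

Let the number of LHX4-expressing cells be N. The line labels all of these plus another N cells with a silent gene, so the true fraction is N divided by 2N. The scored fraction will depart from this only if the stain or the imaging treats the two groups unequally or misclassifies many cells.

First consider whether the transgene could supply its own antigen. A reporter retaining some Lhx4 coding sequence could make a fusion protein recognised by a polyclonal against full-length LHX4, and every green cell would then look positive. This construct ends within the 5′ untranslated region, however, and the SV40 sequence supplies only a polyadenylation signal. It encodes no LHX4 epitopes, regardless of copy number.

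Next, the antibody could recognise the close paralogue LHX3. To inflate the result, that protein would have to be present in many of the very cells that express EGFP without Lhx4. In mouse retina, LHX3 is chiefly associated with bipolar cells, which arise after birth, and nothing stated suggests that her specificity controls will fail. The FVB/N background is also harmless here. It carries the rd1 allele of Pde6b, but the resulting photoreceptor loss is postnatal and cannot remove cells at E14.5.

Finally, LHX4 is nuclear, whereas EGFP fills the cell, so a single plane could catch green cytoplasm and miss its nucleus. Embryonic retinal cell bodies are mostly nucleus, though, and untagged EGFP enters that compartment freely. A profile recognisable as a green cell body will therefore nearly always contain nucleus to score. The optical section is also much thinner than the 14 µm slice, so overlying neighbours should contribute few false matches.

None of these effects justifies a substantial correction to N divided by 2N. She can expect with good confidence that about half of the GFP-positive cells, roughly 50%, will score as LHX4-positive.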